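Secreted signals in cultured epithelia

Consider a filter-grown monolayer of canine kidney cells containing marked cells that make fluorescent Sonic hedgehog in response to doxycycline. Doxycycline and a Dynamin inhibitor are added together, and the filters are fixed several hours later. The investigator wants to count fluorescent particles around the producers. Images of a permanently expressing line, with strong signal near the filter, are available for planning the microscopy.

Choose imaging depth from the freshly induced cultures themselves. Permanent expression leaves older protein and a larger dose, which can change where signal collects. In fly wing discs with endocytosis blocked, long-expressed Hedgehog coats basal membranes, whereas newly induced Hedgehog forms apically biased puncta without that coating. Collect sections every 0.5 µm from the filter to above the apical surface, set thresholds on uninduced cultures, and inspect XZ views before counting. The fly pattern may not transfer to kidney cells, so compare both expression histories under the same inhibitor treatment.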